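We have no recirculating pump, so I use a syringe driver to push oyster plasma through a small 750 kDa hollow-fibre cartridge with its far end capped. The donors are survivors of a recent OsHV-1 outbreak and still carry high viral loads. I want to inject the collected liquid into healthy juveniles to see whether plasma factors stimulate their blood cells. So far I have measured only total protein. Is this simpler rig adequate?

The rating on your cartridge is the first concern, whichever way you drive the flow. OsHV-1 ought to be retained on size grounds, but a nominal rating does not describe the largest pores. Around 5% can cross 750 kDa fibres, including infectious virions. That is just a 1.3-log reduction, so a dose of millions of genomes remains hundreds of thousands. Your juveniles could die about as often as they would with unfiltered plasma.

Fit a 500 kDa cartridge and keep some of the starting plasma. Run qPCR on both plasma and filtrate, and multiply each concentration by the injection volume to see what an animal receives. Then inject susceptible juveniles with filtrate, starting plasma or virus-free seawater, and house the groups separately. Accept the cartridge only if the filtrate group fares like the seawater group while the starting plasma causes disease. Otherwise, filter again or try 300 kDa.

The case for 500 kDa is slender and comes from tangential flow, so perform this check on your capped rig. Even full survival cannot prove that no virus passed.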